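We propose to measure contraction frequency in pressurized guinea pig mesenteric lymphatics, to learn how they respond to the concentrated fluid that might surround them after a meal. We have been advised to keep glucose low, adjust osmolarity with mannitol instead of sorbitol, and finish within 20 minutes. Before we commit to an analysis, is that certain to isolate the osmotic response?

**Rationale.** No, this preparation needs its own validation. In excised rat diaphragm lymphatics, sorbitol lowers frequency independently of osmolarity, whereas moderate mannitol substitution largely preserves it for about 20 minutes. We will therefore regard sorbitol as suspect and try mannitol first. We will not presume a response, since added mannitol slows rat diaphragm vessels but not mouse popliteal ones.

**Baseline.** Glucose at 23 mM depresses mouse popliteal contraction frequency relative to 5 mM. All vessels will equilibrate and remain in 5 mM.

**Recording window.** A pilot will follow vessels with and without mannitol at matched osmolarity, glucose, pressure and elapsed time. A suitable dose should give overlapping frequency traces, and the duration of overlap will define the window. Early separation will prompt a different dose or osmolyte.

**Primary analysis.** Each vessel will provide a 5-minute baseline and receive one test solution, with salts unchanged. We will compare baseline-normalized peak and late frequencies with time-matched controls, including only measurements inside the pilot's window, counted from first mannitol contact.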